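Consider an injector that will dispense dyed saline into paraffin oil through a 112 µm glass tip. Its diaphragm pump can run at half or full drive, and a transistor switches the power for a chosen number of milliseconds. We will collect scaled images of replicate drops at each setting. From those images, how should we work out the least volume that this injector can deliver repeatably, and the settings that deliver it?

An intact drop suspended in oil is nearly spherical, so each diameter yields V = πd³/6. For example, 363 µm gives 25 nL.

At a fixed pressure P, these volumes define a calibration V(P, t), where t is pulse duration. It applies only where ejection is stable, and pulses that are too short are unstable at every pressure. Call the shortest stable duration t_min(P). The smallest usable volume is then V(P, t_min(P)).

Lowering P would reduce this volume if t_min stayed fixed. In practice t_min grows, by enough that the minimum roughly doubles. For watery liquid and this tip size, maximum pressure gives about 25 nL at 10 ms or less. Why weaker pulses must last longer is unsettled, but the calculation needs only the measured boundary.

It follows that each pressure must be judged at its own shortest stable pulse. Begin at full drive and 10 ms, vary duration to find the boundary, and repeat at half drive, since your pump may differ. Fit only stable points and confirm with fresh drops. Choose full drive if its minimum is smaller, and otherwise whichever setting reaches your dose with less scatter.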